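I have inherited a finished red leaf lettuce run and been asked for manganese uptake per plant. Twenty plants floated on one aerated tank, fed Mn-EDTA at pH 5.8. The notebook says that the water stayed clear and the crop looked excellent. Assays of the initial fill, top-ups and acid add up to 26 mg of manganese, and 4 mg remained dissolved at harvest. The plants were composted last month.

The subtraction is easy: (26 − 4) / 20 = 1.1 mg per plant. However, that only tells me what left the water. The lettuce might have contained all of it or less than half, and clear solution, chelate and good pH control cannot tell me which.

Could I halve it to be safe? No, because some systems have no gap, and why they differ is unknown. Nor can I assume that whatever missed the leaves was in the roots, which may hold very little. A published leaf concentration would describe somebody else's crop.

I will therefore write, "Manganese uptake was at most 1.1 mg per plant, based on solution depletion. Tissue was not analyzed."

For an actual estimate I need the next harvest. I will dry, weigh and assay roots, mature leaves and young leaves separately, then add up mass times concentration. Adding the final dissolved amount and dividing by total input will give recovery. If other elements come within 10% of balancing and manganese falls short, I will call its remainder unaccounted for.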